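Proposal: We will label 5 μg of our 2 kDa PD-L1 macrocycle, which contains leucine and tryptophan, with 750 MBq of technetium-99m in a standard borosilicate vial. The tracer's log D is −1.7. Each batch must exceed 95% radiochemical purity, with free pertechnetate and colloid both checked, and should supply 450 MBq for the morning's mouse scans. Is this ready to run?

Review: Incomplete labeling is the usual concern, but your purity requirement covers it. I am more troubled by how little material meets so much wall. Weak attractions, summed across a surface, can remove much of a dilute solute. Wipes used to collect salmon mucus make one immune protein read low, probably by binding it.

Your vial could do what the wipe does, leaving you with a passing chromatogram and too few doses. With 5 μg of a peptide bearing hydrophobic residues, ordinary glass can retain over 80%, despite the negative log D. The evidence is slim, but plan on less than 150 MBq until you have measured it.

Please pilot silanized vials with 5, 15 and 30 μg, alongside an untreated vial, at your intended volume and heating. Count both the withdrawn liquid and the emptied vial, correcting for decay. Recovery should improve, though it may remain incomplete. The extra peptide need not cost you signal, because tumor uptake can be highest at intermediate molar activity. I would favor 15 μg, giving 100 GBq/μmol, subject to a biodistribution check.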